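After about two weeks in culture, small organoids from the adrenal tumour pheochromocytoma appear outside the gel dome in which the cells were plated. Anyone harvesting just the dome leaves them behind, however many wells are sampled.

Monocytes can likewise become scarce in counts of blood cells labelled overnight with a perfluorocarbon imaging agent. One possibility is that they cling to the plastic, and another is that their surface marker disappears. If they are left in the flask, counting more cells cannot restore them.

Both cases warn our users that a selective harvest can be highly repeatable and still misrepresent its source.

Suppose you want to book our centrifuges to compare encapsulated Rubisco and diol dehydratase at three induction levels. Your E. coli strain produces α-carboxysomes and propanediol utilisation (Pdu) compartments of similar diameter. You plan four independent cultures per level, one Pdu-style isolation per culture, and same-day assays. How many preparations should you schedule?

Every replicate would pass through the same selection. The Pdu pellet is your dome, and carboxysomes may be what lies outside it. In co-expressing Salmonella, each compartment's isolation gives no detectable activity of the other's enzyme. If E. coli behaves similarly, Rubisco packaging would seem to fail at every induction level. Organoids can be gathered by widening the harvest, but this loss has no known cause, so a blended method cannot be relied upon.

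Allow for twenty-four preparations, because the two particle types need not come out together. Split each culture before lysis and follow both protocols unchanged. Pdu pelleting needs 20,000 × g, while carboxysomes need 47,000 × g followed by a sucrose gradient at 105,000 × g. Book a pilot first, taking single-operon strains through both methods to establish selectivity, and reserve assay time for both enzymes in every preparation.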